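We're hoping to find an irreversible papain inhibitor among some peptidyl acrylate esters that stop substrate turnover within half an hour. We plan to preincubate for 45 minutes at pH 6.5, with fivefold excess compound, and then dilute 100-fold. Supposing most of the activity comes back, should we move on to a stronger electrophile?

You would be judging an end product on the timetable of an early signal. Whenever the product lags, that makes working candidates look like duds. Leaves engineered to make the bioplastic PHB in their cytosol can seem empty when fluorescent reporters peak, probably because polymer builds up much more slowly.

Here inhibition is the early signal and a permanent adduct is the product, so you could abandon esters that merely need longer. With cathepsin L, mild Michael acceptors can inhibit within 30 minutes yet need hours to become irreversible, probably because bonding trails binding. For papain this is only a suspicion, but progress curves cannot tell you how long to wait.

Before changing the chemistry, repeat the dilution after 1 and 12 hours. Give each duration its own equally aged vehicle control, and check that enzyme and compound survive the wait. If recovery falls towards zero, provisionally report slow irreversible inactivation. If it falls only partway, add later times. Move to another electrophile if it stays substantial and unchanged.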